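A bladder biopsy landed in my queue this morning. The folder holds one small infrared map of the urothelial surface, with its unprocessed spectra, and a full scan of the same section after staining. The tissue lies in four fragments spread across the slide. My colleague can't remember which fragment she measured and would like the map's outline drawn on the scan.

Data like these arise because infrared imaging is slow, so people measure a small field, then stain and scan everything on another instrument. My search will therefore cross plenty of glass and fragment edges.

That matters because plain mutual information (MI) happily counts urothelium on glass as agreement. A wrong, partly empty window can win even when background has its own label. I'll use restricted mutual information, which makes those pairings cost something and leaves tissue pairings unconstrained.

I'll mark background from low integrated raw absorbance in the map, and from near-white pixels in the scan after subtracting the glass color in optical density. Then I'll cluster both foregrounds at equal pixel size and maximize MI + m·log(1−α) + b·log(1 + αm/b), with α = 0.25 and one log base. MI includes background, b is the share of pixels empty in both images, and m is the share empty in only one. The last term is zero if b is.

Before drawing the outline, I want matching internal structures, a small m, and the same location under other α values and cluster counts.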